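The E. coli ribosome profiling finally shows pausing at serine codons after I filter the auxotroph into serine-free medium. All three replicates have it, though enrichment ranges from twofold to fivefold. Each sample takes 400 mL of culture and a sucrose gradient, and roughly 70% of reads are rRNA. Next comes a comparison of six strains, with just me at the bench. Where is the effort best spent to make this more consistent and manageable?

I'd put the effort into starvation timing and harvesting. Charging changes within seconds, and harvesting by filtration can itself create serine pauses, so check that your unstarved controls lack them.

- Keep filtration for the medium swap, but fix the OD (about 0.3 to 0.4), prewarmed wash volume and time on the filter. Run one pilot at 5, 15 and 30 minutes and choose a point where pausing has plateaued.
- Harvest by spraying 50 to 100 mL of culture directly into liquid nitrogen. Cryomill with buffer giving about 150 mM magnesium chloride to stop elongation, and omit chloramphenicol, which distorts pauses.
- Replace the gradient with a sucrose cushion. Pellet the ribosomes, resuspend in ordinary digestion buffer with calcium, and keep the MNase to RNA ratio constant. Select footprints broadly, around 15 to 45 nucleotides.
- Live with the 70% rRNA unless sequencing cost is limiting. If it is, use biotinylated oligos against the commonest contaminants in your existing reads.

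Compare the smaller prep with your current one on a single strain, keeping the gradient if usable reads fall badly. Then run one replicate of all six strains per batch, in random order with unstarved controls, and pool after ligating barcoded linkers.

Before any of this, rescore your three replicates on the same well-covered genes, excluding gene ends. Some of that spread may be analytical.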